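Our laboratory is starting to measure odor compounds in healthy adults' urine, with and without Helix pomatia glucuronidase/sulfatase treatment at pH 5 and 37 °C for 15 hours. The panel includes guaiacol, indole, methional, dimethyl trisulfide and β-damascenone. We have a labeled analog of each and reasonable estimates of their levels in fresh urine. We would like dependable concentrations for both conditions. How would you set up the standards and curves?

Make two standard mixtures, and strengthen the one for treated urine for all five compounds. Judging by functional groups, you would expect methional, dimethyl trisulfide and damascenone to stay put. Plan instead for rises of about tenfold, fifteenfold and thirtyfold, respectively, or they are likely to run off the top of your curves. For indole and guaiacol, allow roughly six hundredfold.

For untreated samples, take 50 mL and spike with expected concentration × volume. For treated samples, incubate 10 mL of urine with 10 mL of acetate buffer and 0.2 mL of enzyme (at least 100,000 units/mL). Afterward, add each standard at untreated concentration × 10 mL × its expected rise. Build curves over analyte-to-standard ratios of 1:5 to 5:1.

These factors are provisional, particularly for damascenone, and individuals vary greatly. Test a handful of your own urines, tune the spikes toward 1:1, and budget for reruns. Measure the factors afresh if the enzyme, incubation, diet or population changes. Describe the extra sulfur compounds and damascenone as released or formed by treatment, because their precursors have not been identified.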